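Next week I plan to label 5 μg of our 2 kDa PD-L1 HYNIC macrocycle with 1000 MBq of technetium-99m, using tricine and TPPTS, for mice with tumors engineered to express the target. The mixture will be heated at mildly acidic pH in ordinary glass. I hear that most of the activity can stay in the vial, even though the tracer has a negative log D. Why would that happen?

Glass can indeed keep over 80%, most likely because its limited binding sites capture much of so small a peptide load. The grip could come from ionic or hydrogen bonds to silanols at least as easily as from hydrophobic residues.

Count the drained vial and withdrawn liquid, then divide the liquid's decay-corrected activity by the starting activity. If little comes out, try 15 μg in silanized glass and measure again. That gives about 130 GBq/μmol, inside the 100–300 range where this tracer's mouse tumor uptake peaks, so keep the carrier in.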